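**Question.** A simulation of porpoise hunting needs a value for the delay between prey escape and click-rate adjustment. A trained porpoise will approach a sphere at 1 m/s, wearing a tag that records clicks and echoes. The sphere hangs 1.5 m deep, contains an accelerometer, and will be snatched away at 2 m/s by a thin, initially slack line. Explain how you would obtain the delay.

**Model answer.** The stimulus is delivered through a loose connection, so it develops in stages. In any such arrangement an instrument may detect a stage that gives the subject no information, and timing from there lengthens the apparent reaction.

The first stage here is the line straightening and swivelling the sphere. The accelerometer responds, but a sphere reflects much the same echo from every side, so the porpoise probably notices nothing. Including this period, which can be around 100 ms, could make the simulated hunter twice as slow as the real one.

I would therefore time the escape from the animal's own echogram. I would filter the audio to 100–250 kHz, take its envelope, and plot echo range click by click. Zero is the apex of the V where the target stops nearing and starts receding, and trials with gradual turns are rejected. The delay is given by the first 50 ms bin after zero in which the proportion of lengthening click intervals exceeds chance. The accelerometer supplies pull strength, showing which escapes the value applies to.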